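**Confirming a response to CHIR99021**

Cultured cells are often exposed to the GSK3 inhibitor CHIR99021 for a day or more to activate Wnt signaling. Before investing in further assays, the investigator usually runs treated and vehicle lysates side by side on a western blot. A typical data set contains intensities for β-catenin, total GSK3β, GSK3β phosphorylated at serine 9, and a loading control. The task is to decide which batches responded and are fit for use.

It seems natural to expect an inhibited enzyme to remain at its original concentration. With CHIR99021, that expectation is unsafe. Treatment can diminish GSK3β protein itself, and in SH-SY5Y cells, 10 µM for 24 hours lowers both GSK3α and GSK3β. **Equal total GSK3β must therefore not be a condition of acceptance.**

The same effect distorts the phospho-Ser9/total ratio. If, for illustration, the total fell to two thirds of control and the phospho signal held steady, the ratio would rise by half without any increase in phosphorylated protein.

A sound procedure has six steps.

1. Establish comparable loading with GAPDH or a total-protein stain. GSK3β cannot serve this purpose.
2. For each of the three targets, compute N = band intensity/loading signal. The fold change is N(treated)/N(matched vehicle).
3. Accept batches that show β-catenin accumulation with comparable loading, and state in the protocol that reduced GSK3β is permissible. Active GSK3 marks β-catenin for destruction, so accumulation is the expected consequence of inhibition.
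4. Document phospho-Ser9, but exclude it from the verdict, because the inhibitor acts at the ATP site. Present any ratio together with its numerator and denominator.
5. Fix numerical limits using several independent pilot batches at the intended concentration and duration, ideally corroborated by a Wnt reporter or AXIN2 induction. No β-catenin cutoff applies everywhere, and the local one must lie outside vehicle-to-vehicle variation.
6. Confirm that the completed rule admits the corroborated batches and excludes vehicle-only comparisons.

Faint GSK3β beside intensified β-catenin and a stable loading control is compatible with successful treatment. General fading of all bands instead suggests a fault in loading, transfer or sample integrity.

GSK3β loss occurs in several systems, but its cause and usual extent remain unsettled. A reproducible decrease supports the verdict, yet should become a requirement only after local validation. It should not be presumed for brief treatments or other inhibitors.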